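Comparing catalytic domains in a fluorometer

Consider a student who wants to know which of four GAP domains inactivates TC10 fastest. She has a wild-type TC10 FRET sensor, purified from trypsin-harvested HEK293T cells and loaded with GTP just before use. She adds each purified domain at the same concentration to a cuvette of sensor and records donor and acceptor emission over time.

A hurried comparison would credit the GAPs with the sensor's own hydrolysis, so include a buffer-only run. Harvesting needs no special treatment here. In intact cells, trypsinization can drive this sensor to baseline and conceal GAP activity, which is why cellular GAP assays use attached cultures. This student's starting state is set by GTP loading after purification, so the ordinary cuvette assay is appropriate.

Subtract background, plot acceptor/donor ratio against time, and fit each decay. Subtract the buffer-only rate constant and compare the domains across replicate reactions.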